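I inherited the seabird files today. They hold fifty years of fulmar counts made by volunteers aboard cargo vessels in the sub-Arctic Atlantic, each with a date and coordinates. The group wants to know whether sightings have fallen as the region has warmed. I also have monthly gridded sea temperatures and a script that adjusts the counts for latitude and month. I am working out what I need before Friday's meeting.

A quick answer could blame warming that the surveyed waters never showed. If the ships gradually favored colder longitudes, that could erase the entire regional rise, and my latitude and month terms would miss it.

I'll make two tables from the same grid: visited cells and months, weighted like the bird counts, and the complete region. In each, I'll regress temperature on month as a factor, centered latitude and year, then compare the year coefficients with their intervals. If they conflict, I'll describe fulmar change along the routes and leave its cause open.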